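Radioactive zirconium leaks from dying cells that have been injected into a mouse, then settles in its knees and spine. A PET scan consequently exaggerates how many cells have reached bone, unless a metal-binding drug is given to carry the loose label away.

In cultured inner ears, cisplatin can remove a sensory cell's body while leaving its hair bundle standing. A tally of bundles then includes some cells that no longer exist, so a second stain is needed to confirm each body.

Both measurements remain positive after the label and the thing it represents have come apart.

**Exercise**

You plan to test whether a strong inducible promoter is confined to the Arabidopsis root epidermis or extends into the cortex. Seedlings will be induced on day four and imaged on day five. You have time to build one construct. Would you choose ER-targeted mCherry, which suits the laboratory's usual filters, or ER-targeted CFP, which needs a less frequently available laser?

**Solution**

The experiment asks for a boundary, and reads it from a durable label a day after production starts. Any label that survives separation from its source pushes such a boundary outward. The epidermis matches the injected cells and the cortex matches bone, while a glowing cortical cell, like an orphaned bundle, might have nothing behind its signal. You could wrongly conclude that the promoter works in both layers.

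There is no drug to clear stray protein here, so choose the label that stays put, which is ER-CFP. The analogies cannot tell you that. It is known from Arabidopsis roots, where ER-CFP remains in the induced cells but ER-mCherry constructs also yield free protein that traverses plasmodesmata, creating a reproducible gradient. If you ever inherit the red version, examine thin confocal sections through cortical nuclei, exposed for the cortex. Count only clear ER fluorescence as expression, and read red nuclei and cytoplasm as probable arrivals from the epidermis.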